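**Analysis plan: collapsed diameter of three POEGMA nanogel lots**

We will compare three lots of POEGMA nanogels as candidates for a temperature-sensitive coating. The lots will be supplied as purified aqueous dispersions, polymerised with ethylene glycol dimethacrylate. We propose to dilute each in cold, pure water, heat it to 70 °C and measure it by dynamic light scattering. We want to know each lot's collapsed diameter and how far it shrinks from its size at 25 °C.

**Choice of procedure.** Heating directly in water is appropriate. It falls short when loose chains of lightly acrylated, oligo(lactic acid)-bearing POEGMA are supposed to become nanogels during heating with a dithiol and triethylamine. The resulting particles redissolve when cool, and the remedy is to drip the reagents from tetrahydrofuran into hot water. Our lots are polymerised with a dimethacrylate, so their covalent networks will exist before they arrive. Heating only has to collapse them, and no organic solvent is needed.

**Measurements.**

1. We will prepare three separate dilutions of each lot in filtered, pure water, all at the same concentration. They will be dilute enough to avoid multiple scattering when hot.
2. We will equilibrate each at 25 °C and record hydrodynamic diameter, polydispersity and scattering intensity.
3. We will raise the cell to 70 °C, wait for stable readings and record the same quantities. The software will use water's viscosity and refractive index at the relevant temperature.
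4. We will repeat one hot measurement per lot at half the concentration. If the diameter falls appreciably, we will dilute further until it is steady and use that concentration for the comparison.

**Calculations.** The primary result will be the mean diameter at 70 °C for each lot, with the standard deviation across its dilutions. Repeat runs on one cuvette will be averaged first. For each dilution, we will divide the diameter at 25 °C by that at 70 °C to obtain the linear shrinkage factor, and cube that factor to obtain the hydrodynamic volume ratio.

**Decision.** These readings will describe the dimensions of existing networks and will not be used to argue that a crosslinking reaction succeeded. We will heat the dispersions in water as proposed and rank the lots by collapsed diameter.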